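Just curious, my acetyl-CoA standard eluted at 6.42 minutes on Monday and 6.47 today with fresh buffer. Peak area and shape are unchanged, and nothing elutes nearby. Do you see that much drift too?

That much drift is normal. A shift of 0.05 minutes is three seconds, or under 1%, and small differences in the pH or strength of fresh buffer, or in column temperature, easily account for it. With the same area and shape and nothing eluting nearby, you can carry on. Just keep running the standard with each batch and match your samples to that day's retention time.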